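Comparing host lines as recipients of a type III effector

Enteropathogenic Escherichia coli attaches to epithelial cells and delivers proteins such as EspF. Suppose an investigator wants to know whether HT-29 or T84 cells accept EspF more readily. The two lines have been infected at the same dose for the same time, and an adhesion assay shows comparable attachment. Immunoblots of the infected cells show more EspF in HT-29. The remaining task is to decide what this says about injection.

The customary procedure is to wash with antibiotic, digest exposed protein with trypsin, and call the surviving effector injected. Its flaw is that the host membrane also shelters internalized bacteria and whatever they secrete. Uptake of even a mainly extracellular organism can vary severalfold between lines with equal attachment, and the band may follow it. Total colony counts conceal this difference.

Infect slides under the blot conditions, including an earlier time point. Stain surface bacteria before permeabilization, then fix, permeabilize, and stain all bacteria in a second color. Singly labeled bacteria are internal. Score both classes in around 150 cells per condition over independent experiments, repeating for every strain or treatment.

Next, compare the between-line ratios of EspF, internal bacteria, and external bacteria. When EspF tracks the internal count, describe greater cell-associated effector accompanying greater internalization. Dividing by external bacteria will not remove the internal contribution. When uptake is similar or negligible, an injection difference remains plausible. Such evidence is correlative and cannot rule out both processes differing together.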